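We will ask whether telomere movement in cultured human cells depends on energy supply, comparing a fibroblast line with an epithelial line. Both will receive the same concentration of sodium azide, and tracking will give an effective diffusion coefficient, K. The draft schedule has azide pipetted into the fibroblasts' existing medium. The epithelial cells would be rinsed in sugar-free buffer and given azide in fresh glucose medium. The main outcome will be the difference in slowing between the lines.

The schedule will be amended so that both lines receive azide in the same way. In glucose-grown budding yeast, 0.02% azide added directly slows the POA1 chromosome locus about twice as much as it does after a sugar-free wash. Human telomeres may or may not behave likewise, but if they do, the draft would mistake a delivery effect for a difference between lines. Uniform delivery costs nothing.

Each line will have an identically handled control without azide, and slowing will be defined as 1 − K(treated)/K(control).

Before any comparison across procedures, we will divide one culture between them, each with its own control, matching density, medium pH, exposure time and imaging. Equal slowing will permit either procedure for that line and reporter under those conditions. Unequal slowing will restrict us to one, with ATP, internal pH and cell volume measured before a cause is proposed.

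We will not infer ATP-driven motion from slowing alone. The primary analysis will use direct addition in both lines, with every handling step reported.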